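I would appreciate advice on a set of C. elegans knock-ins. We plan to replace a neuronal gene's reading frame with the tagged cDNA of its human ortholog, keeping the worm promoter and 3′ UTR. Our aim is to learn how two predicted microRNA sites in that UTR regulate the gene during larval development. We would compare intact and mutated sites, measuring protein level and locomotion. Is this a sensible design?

Your design suits your aim. The time to worry about it is when failed rescue would be taken to mean that a human protein cannot substitute. Human PTEN at daf-18 can look null between the native promoter and 3′ UTR, yet rescue at least partly in a construct combining GFP::T2A, the unc-54 3′ UTR and a retained selection cassette. But your microRNA sites lie in the native UTR, so adopting that construct would remove the very thing you want to measure.

Make the strain with intact sites first, and verify its sequence and transcript. Then mutate each site separately and both together, holding the promoter, tag and coding sequence constant. Synchronize the animals and measure tagged protein and mRNA at each larval stage, comparing every mutant with the intact-site strain. Include wild type and a null in the locomotion sessions, so that you know how much rescue your starting strain gives before you interpret changes in movement. Go ahead with the native 3′ UTR in place.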